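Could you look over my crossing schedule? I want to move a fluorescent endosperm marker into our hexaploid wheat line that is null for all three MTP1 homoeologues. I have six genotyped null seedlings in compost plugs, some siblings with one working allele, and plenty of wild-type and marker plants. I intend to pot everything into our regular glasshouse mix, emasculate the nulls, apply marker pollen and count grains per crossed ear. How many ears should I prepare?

Ordinarily you would raise both parents in compost and cross spare ears as insurance, but here every ear is likely to stay empty. Without MTP1, the stem nodes stop holding back surplus zinc, and even unsupplemented compost can poison both carpels and anthers. Healthy donor pollen will not help, nor will reversing the cross. Soil with half the zinc restores height but still gives no selfed seed.

If you want the nulls as parents, change their conditions now.

1. Wash every trace of compost from their roots, because an intact plug carries zinc along.
2. Replant in equal volumes of sand and perlite, with wild-type siblings beside them.
3. Make a feed with just 0.005 µM ZnSO₄, about a hundredth of normal. Add 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES at pH 5.8.
4. Apply it three times a week until maturity.
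5. Shortly before anthesis, test pollen with iodine. Look for black pollen and anthers about 4 mm long. Alexander stain alone can pass dead, partly filled pollen as viable.
6. If anthers are short and pollen lacks starch, measure anther zinc before altering the feed. Roughly 90 mg/kg is normal for compost-grown wild type, while sterile nulls exceed about 230 mg/kg.
7. Cross the available ears, leaving one per plant bagged to check selfed seed set.

The rescue rests on very few plants of one cultivar, so those bagged ears matter. Also cross your siblings with one working allele, which stay fertile in compost. When you later self such plants, screen at least 30 seeds for each null you need, and give those nulls the same low-zinc start.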